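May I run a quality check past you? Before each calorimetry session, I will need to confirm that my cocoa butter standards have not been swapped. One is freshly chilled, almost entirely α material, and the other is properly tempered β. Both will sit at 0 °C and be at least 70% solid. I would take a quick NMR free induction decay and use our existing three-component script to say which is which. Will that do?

Yes, your script is enough. You are separating almost pure α from well-tempered β, and both are comfortably above the roughly 60% solids at which the ordinary fit can be relied on to name them.

Trouble comes with finer questions. A model using one fixed sinc gives β/β′-rich butter an apparent α share near one fifth of the signal, without support from diffraction. When only about a third of the sample is solid, that can overturn the verdict on the dominant form. Those cases justify echo trains and distribution fitting, but your two standards are too far apart for the bias to swap them.

Keep the tubes cold and measure the chilled one promptly, since α transforms with time. Fit the Gaussian, the damped sinc with A held at 0.2 µs⁻¹, and the liquid contribution. Expect a minority amplitude of the other form in each tube, and do not read it as a purity figure. Mark the Gaussian-dominated tube as α and the sinc-dominated tube as β, then start your calorimetry.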